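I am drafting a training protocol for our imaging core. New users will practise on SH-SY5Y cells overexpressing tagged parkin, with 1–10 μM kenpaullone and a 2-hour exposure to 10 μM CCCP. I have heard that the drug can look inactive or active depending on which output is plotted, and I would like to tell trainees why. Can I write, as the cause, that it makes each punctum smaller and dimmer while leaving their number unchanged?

Present that as the leading explanation, and save the firm wording for what happens. Count, total area and relative intensity all respond to CCCP in these cells. The mean count can nevertheless miss partial inhibition by kenpaullone that the other two detect. Your account fits cells that gather parkin into one or two big puncta, though greater scatter in the counts might also hide the drug's effect.

I would write: "Counts can miss partial inhibition in this assay, in all likelihood because large puncta lose size and brightness while remaining detectable. A good CCCP response does not show that a score can resolve partial inhibition."

Follow that with the working instructions. Trainees should set size filters that preserve large clusters, total the punctum area in each cell, and divide mean punctum fluorescence by the mean of that cell's other cytoplasm. They should report how many cells lack puncta, entering zero for area and leaving the ratio blank. Have them view the mitochondria as well, in case altered clustering is shifting the values.

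Use the qualified sentence, and make intensity and area the required outputs.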